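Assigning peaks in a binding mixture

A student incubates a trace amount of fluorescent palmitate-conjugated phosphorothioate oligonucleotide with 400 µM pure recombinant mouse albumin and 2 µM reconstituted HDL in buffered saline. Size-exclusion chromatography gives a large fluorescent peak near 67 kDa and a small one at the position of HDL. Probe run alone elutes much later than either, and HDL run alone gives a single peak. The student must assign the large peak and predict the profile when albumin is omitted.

Most people would assign the large peak to albumin and predict a shift to HDL, and here that is correct.

That reasoning is unreliable in plasma, which contains other albumin-sized proteins that bind the phosphorothioate backbone. Histidine-rich glycoprotein, for example, binds tightly and may help keep a conjugate at 60–80 kDa when albumin is missing. This mixture, however, was assembled from pure recombinant albumin and reconstituted HDL. It contains no other candidate of that size, and the controls exclude free probe and HDL as sources of the peak.

The student should therefore label the peak as albumin-bound and integrate both peaks in the usual way. With albumin omitted, HDL is the only carrier left. Its bound fraction at trace probe levels is approximately C/(C + Kd), where C is the concentration of binding sites. Assuming one site per particle and a Kd of a few hundred nanomolar, most of the probe should bind at equilibrium. The 67 kDa peak should disappear and the HDL peak should grow, although dissociation on the column may release some free probe.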